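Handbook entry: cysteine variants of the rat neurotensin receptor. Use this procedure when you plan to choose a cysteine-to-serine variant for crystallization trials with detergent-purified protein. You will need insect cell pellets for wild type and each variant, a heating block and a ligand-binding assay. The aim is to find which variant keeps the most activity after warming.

Stability rankings can reverse on purification. In human CB2, replacing the palmitoylated cysteine with serine looks harmless in membranes but is strongly destabilizing in Façade-TEG with cholesteryl hemisuccinate, while a neighbouring mutant suffers mainly in membranes. How often other receptors do this isn't established.

1. Purify every variant and wild type, since a membrane shortlist could lose the best.
2. Heat membranes and purified samples, matching batch, ligand, heating and assay, to reveal shifts against wild type beyond replicate scatter.
3. Divide remaining by starting activity, because starting amounts differ.
4. Choose by retention in the final detergent, where the protein must survive.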